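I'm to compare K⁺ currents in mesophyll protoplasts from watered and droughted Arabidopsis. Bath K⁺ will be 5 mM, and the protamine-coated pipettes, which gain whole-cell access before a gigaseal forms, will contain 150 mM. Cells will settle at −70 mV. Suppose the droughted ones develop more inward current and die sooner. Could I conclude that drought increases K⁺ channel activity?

That settling voltage comes from work on tightly sealed cells, and mine will start differently. A waiting condition acts for longer than any test, so if it doesn't suit a preparation, its effects can pass for biology.

In Arabidopsis leaf protoplasts that open before sealing, negative holding often makes inward current grow until the cell is lost. Nobody knows why, and the evidence comes from one laboratory. Still, I could be calling faster recording failure an increase in channel activity, so the conclusion wouldn't stand.

I'll set the command to 0 mV before contact in both groups, even though K⁺ channels stay open there. The current should decline and stabilize, usually within ten minutes. Then I'll check input resistance and access with small steps, and compare the groups using brief pulses, returning to 0 mV for 20–30 seconds between sweeps.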